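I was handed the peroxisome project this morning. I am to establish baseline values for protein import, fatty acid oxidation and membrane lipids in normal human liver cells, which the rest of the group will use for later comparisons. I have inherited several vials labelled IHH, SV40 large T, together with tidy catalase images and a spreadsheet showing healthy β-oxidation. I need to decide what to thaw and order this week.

What do those files actually establish? Catalase tells me that PTS1 import works, and β-oxidation can look fine without PTS2 import. That gap matters, because IHH lacks the PTS2 receptor, PEX7. I should expect phytanoyl-CoA hydroxylase and alkyl-DHAP synthase to be stranded outside peroxisomes. I would be handing everyone deficient α-oxidation and plasmalogen values labelled as normal.

So my first job is getting other cells. I will thaw HepG2 for PTS2 imaging and α-oxidation. Could it cover plasmalogens too? I cannot assume so, since some stocks have very little. Control skin fibroblasts will set that baseline, and I will run HepG2 beside them, dividing each C16:0 or C18:0 dimethylacetal by its corresponding methyl ester.

The IHH finding rests on one stock, so our vials deserve a direct look. I will order a peroxisomal thiolase antibody and stain both liver lines. If IHH shows diffuse thiolase with punctate catalase, I will blot for uncleaved thiolase and PEX7, then co-transfect PTS2-GFP with PEX7 or PEX5L. Puncta three days later with PEX7 alone would identify the missing component.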